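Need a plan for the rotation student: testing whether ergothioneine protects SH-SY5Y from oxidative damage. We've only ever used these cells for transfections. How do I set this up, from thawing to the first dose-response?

Allow about four weeks: two to establish the cells, one to find the peroxide dose and one for ergothioneine. Keep the cells undifferentiated for now. Thaw an early vial quickly into DMEM/F12 with 10% FBS, change the medium next day, and split about 1:4 at 80% confluence. Passage twice, test for mycoplasma and freeze spares.

For the peroxide pilot, seed 15,000 to 20,000 cells in 100 µL per well of a 96-well plate, with PBS in the outer wells. After 48 hours, apply freshly diluted peroxide in twofold steps from 25 to 800 µM. Use 1% FBS and pyruvate-free medium, because pyruvate destroys peroxide. Read viability 24 hours later with resazurin, allowing two to four hours for development, and choose a dose that kills about half on two separate days. Keep seeding consistent, since density strongly affects sensitivity. Poly-D-lysine coating helps a beginner avoid washing cells away.

For the dose-response, make 50 mM L-ergothioneine in water, filter it and freeze aliquots. The day after seeding, add 1 µM to 1 mM in roughly threefold steps for 24 hours, since it needs time to accumulate through its transporter, OCTN1 (SLC22A4). Wash gently, then challenge. Run a second plate with ergothioneine also present during the challenge, as protection seen only there suggests it is acting in the medium. Include untreated, peroxide-only, top-dose ergothioneine-only and cell-free wells, plus 2 mM neutralised N-acetylcysteine alongside peroxide as a positive control. Use four wells per condition and repeat on three separate days, counting each day as one replicate.

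If N-acetylcysteine protects and ergothioneine doesn't, try a second medium. Low-serum DMEM can hide an antioxidant's protection even when that control works, though this may not apply to ergothioneine. From the day before challenge, use serum-free, phenol red-free Neurobasal-A with 0.4% antioxidant-free B27 alongside your original medium. Retitrate peroxide to matched killing, since it can hit harder in Neurobasal.

If both are negative, check uptake by LC-MS or transporter expression by qPCR. Your transfection experience helps here, because comparing SLC22A4 with empty vector tests whether entry is limiting. If peroxide killing proves erratic, switch to tert-butyl hydroperoxide, which is more stable in culture.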